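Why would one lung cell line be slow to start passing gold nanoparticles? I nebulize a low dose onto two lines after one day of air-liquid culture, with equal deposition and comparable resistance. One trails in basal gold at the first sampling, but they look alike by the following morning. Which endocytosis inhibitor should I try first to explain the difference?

Before trying inhibitors, check whether the trailing line simply sits under more liquid. Severalfold differences can develop within a day, changing both gold concentration and the distance it travels.

Micropipette the surface of unexposed, unrinsed replicates when you would normally dose. Their depth (µm) equals 10 × collected volume (µL) / growth area (cm²), plus whatever nebulization adds. Pipetting cannot resolve layers under about 10 µm.

Next time, keep apical rinses apart from cells and basal samples. Gold waiting in the deeper layer is suggestive, though causation is unconfirmed. Even out the depths, retest resistance and see whether the slow start disappears.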